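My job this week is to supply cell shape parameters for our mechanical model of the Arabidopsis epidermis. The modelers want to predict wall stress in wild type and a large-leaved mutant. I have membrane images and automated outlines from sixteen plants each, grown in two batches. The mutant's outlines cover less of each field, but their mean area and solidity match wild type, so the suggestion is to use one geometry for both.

The lower coverage catches my eye. Epidermis is a continuous sheet, so something occupies those gaps. If it is large, heavily lobed cells that defeated segmentation, the matching means describe only the easy cells, and our stress predictions would use the wrong geometry. That failure isn't widely documented, and the gaps could just be blur, so I'll look under the outlines and count missed or split cells.

What I need most is a sample the software had no say in. On coded images, I'll outline all intact, focused cells along a diagonal in ImageJ, about 80 per genotype per batch. I'll calculate area, solidity (area / convex hull area) and circularity (4π × area / perimeter²), then compare the distributions' tails between methods. Diagonals favor large cells, so I'll also contrast detected and undetected cells within my sample.

If detection tracks shape, or the plant-level genotype differences disagree between methods, the modelers get my measurements, with the diagonal's size preference noted. They can share one geometry only if my confidence intervals exclude differences that matter to the model.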